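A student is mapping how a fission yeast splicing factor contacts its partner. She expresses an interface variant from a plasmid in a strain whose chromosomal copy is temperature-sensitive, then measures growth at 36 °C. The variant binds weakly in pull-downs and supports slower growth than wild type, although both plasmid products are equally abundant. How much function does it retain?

The chromosomal protein is still being made and may bind despite being inactive. At equilibrium, free partner P forms complexes PM/Km with free mutant M and PR/Kr with free resident R, where Km and Kr are dissociation constants. Dividing gives the mutant's share:

(M/Km)/(M/Km + R/Kr).

Weak binding shrinks this share despite equal expression, unless R is zero. Therefore, deplete the resident, confirm by blot, and remeasure at 36 °C. Retest good growers too if the protein self-assembles, since mixed assemblies can conceal defects. Reports vary, so compare both hosts yourself.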